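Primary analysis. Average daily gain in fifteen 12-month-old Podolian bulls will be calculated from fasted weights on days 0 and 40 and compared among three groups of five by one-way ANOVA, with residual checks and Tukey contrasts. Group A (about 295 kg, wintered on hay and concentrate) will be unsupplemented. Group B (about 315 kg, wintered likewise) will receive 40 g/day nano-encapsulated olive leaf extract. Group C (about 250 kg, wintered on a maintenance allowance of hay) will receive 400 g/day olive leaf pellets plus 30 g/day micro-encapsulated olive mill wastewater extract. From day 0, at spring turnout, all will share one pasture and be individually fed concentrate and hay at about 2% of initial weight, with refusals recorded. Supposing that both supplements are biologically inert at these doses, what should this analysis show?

One-way ANOVA tests whether group means differ, whatever the cause, and here treatment is tied to winter feeding. Young cattle held at maintenance usually show compensatory growth for weeks to months once feed improves, eating more for their size and using it more efficiently. Group C starts 45 to 65 kg lighter at the same age, and the 40 days fall within that rebound. Rationing by weight will not prevent it, since grazing is unrestricted, and fasted weighing reduces gut-fill differences but still counts regained tissue.

With inert supplements, we therefore expect C to gain fastest, by roughly 0.2 to 0.4 kg/day, while A and B remain similar. The ANOVA and the Tukey contrasts involving C may well be significant, although five bulls per group could miss the difference. Residual checks will not reveal the confounding, and adjusting for initial weight cannot reliably remove it.

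An advantage for C will not be credited to its supplements. Testing them requires unsupplemented bulls wintered the same way, ideally by randomising treatments within each wintering history.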